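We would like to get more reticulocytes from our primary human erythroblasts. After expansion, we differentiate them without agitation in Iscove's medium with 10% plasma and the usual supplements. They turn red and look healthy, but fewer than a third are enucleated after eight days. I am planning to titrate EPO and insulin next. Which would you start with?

I would start by replacing the Iscove's medium with human plasma-like medium (HPLM). Either titration leaves the cells in nutrient and salt concentrations unlike those of blood, which your plasma does not correct. Changing the base can lift day 8 enucleation to half or more and give you extra cells.

Prepare each base with holo-transferrin at 500 µg/mL, EPO at 3 U/mL and human serum at 2%. These are sufficient in HPLM, so you can drop insulin and heparin. Seed cells from three or more donors into both at equal density, and feed all wells on days 3 and 6.

On day 8, score cells positive for CD235a and negative for DRAQ5, leaving free nuclei out of your counts. Multiply that fraction by the viable cell count, divide by the input, and adopt whichever base gives more reticulocytes.

Keep the Iscove's arm in this first run, because the advantage rests on one group's work. It applies to static differentiation of primary cells and is unproven for expansion, immortalized lines or bioreactors.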